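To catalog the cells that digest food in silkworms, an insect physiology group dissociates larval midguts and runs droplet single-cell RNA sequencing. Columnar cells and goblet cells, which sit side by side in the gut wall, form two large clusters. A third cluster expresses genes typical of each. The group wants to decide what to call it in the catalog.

A barcode reports everything in its droplet. Undigested junctions deliver neighbors together, independently of loading, so estimated epithelial doublet rates can reach about 30% despite sorting. The silkworm figure is uncertain.

Joined cells pool their RNA. If A and B are the parents' mean normalized profiles, comparable contributions give approximately (A + B) / 2. Correlate the third cluster with this synthetic doublet and with each parent. A best match to the mixture, around 0.99 or above, suggests pairs. Remove the cluster only if higher counts, no unique markers, and concentrated DoubletFinder calls agree.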